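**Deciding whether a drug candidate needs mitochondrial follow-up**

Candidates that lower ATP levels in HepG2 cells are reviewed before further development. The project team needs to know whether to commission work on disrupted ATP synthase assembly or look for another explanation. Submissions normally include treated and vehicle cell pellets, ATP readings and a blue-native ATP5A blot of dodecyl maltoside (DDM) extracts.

1. **Base the recommendation on a new, high-resolution clear-native gel.** Coomassie can sever F1 from Fo, mimicking a drug that blocks assembly. Vehicle lanes cannot correct for this because treatment may alter the bias, and detergent controls that retain the dye cannot exclude it.
2. **Match DDM per gram of protein across pellets.** Unequal extraction could otherwise resemble a drug effect.
3. **Keep samples and buffers free of Coomassie.** Load with glycerol and Ponceau S, and put 0.05% sodium deoxycholate and 0.02% DDM in the cathode buffer to charge the complexes.
4. **Run a 3–12% gel at 4°C without losing the front.** Free ATP5A belongs in the total.
5. **Blot and calculate holoenzyme ATP5A over total ATP5A.** The ratio is only semi-quantitative, so look for clear, repeatable changes against vehicle lanes with little free F1.
6. **Commission assembly work if the deficit persists without dye.** The artefact is documented only qualitatively, so check a treated extract in both systems. F1 found solely with Coomassie does not justify that work.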